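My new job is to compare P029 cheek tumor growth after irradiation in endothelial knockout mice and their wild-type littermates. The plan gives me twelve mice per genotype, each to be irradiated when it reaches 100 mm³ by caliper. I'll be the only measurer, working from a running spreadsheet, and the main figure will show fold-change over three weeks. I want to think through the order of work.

First I must find out whether a blinded colleague can distinguish entry-stage cheeks from vehicle-injected ones. She'll measure the shuffled mice without their histories, record zero for anything impalpable, then reshuffle and repeat. With this model and my kind of unblinded follow-up, 100 mm³ often amounts to virtually no tumor on CT, and only around 60% of CT change shows up. My fold-changes could be dividing by mostly normal cheek. I'll book baseline scans for both genotypes and keep the caliper threshold only if her readings separate the groups both times.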